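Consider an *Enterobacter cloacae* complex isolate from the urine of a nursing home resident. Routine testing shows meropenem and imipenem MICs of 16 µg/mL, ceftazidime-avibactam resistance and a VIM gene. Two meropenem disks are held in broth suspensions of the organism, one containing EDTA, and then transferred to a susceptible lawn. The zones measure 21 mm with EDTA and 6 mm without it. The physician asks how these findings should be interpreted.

An EDTA response deserves further investigation when the organism is carbapenem susceptible, has not had its MICs measured, or lacks a matching gene. In those circumstances, weak serine enzyme activity in a dense culture may imitate a metallo-β-lactamase. The present isolate has a VIM gene and the resistance expected from it, so the conventional interpretation applies.

Begin by confirming that the run's control strains performed correctly. Next, examine the disk incubated without EDTA. A diameter of 6 mm is the width of the disk itself, meaning that the drug was inactivated and the carbapenemase test is positive. Then compare the two diameters. EDTA added 15 mm, and any increase of 5 mm or more is positive for a metallo-β-lactamase. This is the expected behavior of VIM, which needs zinc to function.

The laboratory should release a final report of a VIM-producing, carbapenem-resistant isolate without additional confirmation of enzyme class. It should also alert the nursing home to apply its precautions for carbapenemase producers and supply the full susceptibility panel to guide any treatment.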